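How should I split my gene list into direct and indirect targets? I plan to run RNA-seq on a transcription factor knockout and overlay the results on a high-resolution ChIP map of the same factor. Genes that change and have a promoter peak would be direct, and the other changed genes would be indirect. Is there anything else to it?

Best answer: Yes, because even high-resolution ChIP can miss occupied sites. For yeast Hap2/3/5, ChIP-exo can lack roughly a third, and the neighboring genes need the factor about as often as those at sites detected by both ChIP and footprinting.

First look up your peakless genes and established targets in another good ChIP dataset, which can recover most misses. Two negatives still don't exclude binding, so keep responsive genes with a proximal motif as candidates. If established targets also stay missing, footprint or mutate a candidate's motif before calling it indirect.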